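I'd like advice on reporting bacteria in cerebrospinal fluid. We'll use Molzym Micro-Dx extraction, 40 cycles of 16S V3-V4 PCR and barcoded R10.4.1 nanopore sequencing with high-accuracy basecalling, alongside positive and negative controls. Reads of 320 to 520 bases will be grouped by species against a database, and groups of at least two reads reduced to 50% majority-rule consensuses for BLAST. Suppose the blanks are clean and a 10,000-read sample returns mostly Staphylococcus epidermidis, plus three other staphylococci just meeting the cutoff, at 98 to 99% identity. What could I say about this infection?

Consensus sequencing has its roots in material such as pure isolates, where many reads share one template and independent errors are outvoted. Naming species by 16S also assumes that they differ by more than the remaining error. Your dominant group has ample depth, so basecalling errors should largely disappear there. The minor groups have neither depth nor separation, because staphylococci can differ by only a few bases, or none, across V3-V4.

At roughly 1 to 3% error, a 450-base read carries about 5 to 14 mistakes. Among thousands of S. epidermidis reads, some will match a relative better by chance, and just 0.02% of the sample landing on one species meets your cutoff. Grouping by species first collects reads with the same misleading errors, so their consensus preserves those errors, while two reads cannot outvote each other elsewhere. BLAST then repeats the assignment without independently confirming it. Tiny groups at 98 to 99% identity are just what this would produce, and blanks would stay clean because the source is the sample's own DNA.

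The origin of the dominant organism is a separate question. Clean blanks argue against reagent contamination, but do not cover skin flora introduced during collection. S. epidermidis is a credible pathogen with a shunt, drain or recent neurosurgery, whereas contamination is likelier without those or CSF inflammation.

The three extra staphylococci are most likely misassigned reads, so I would not report a polymicrobial infection. I would write "Staphylococcus DNA detected, most consistent with S. epidermidis or a close relative; no convincing evidence of additional species," and interpret that alongside culture, cell count and device history. Before reporting minor relatives, run pure S. epidermidis through the pipeline at similar depth and set your cutoff above the spurious groups it produces.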